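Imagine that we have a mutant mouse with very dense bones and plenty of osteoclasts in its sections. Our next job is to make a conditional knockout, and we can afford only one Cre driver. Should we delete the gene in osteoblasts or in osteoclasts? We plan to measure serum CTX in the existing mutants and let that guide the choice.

Serum CTX comes from collagen breakdown summed across the skeleton. In dense-boned mice it can reach about 2.5 times normal while their osteoclasts barely resorb mineral in culture, so it could send you to the wrong driver. Dividing by TRAcP 5b might also mislead, since one defect may impair both resorption and TRAP secretion. Although nobody has compared the diagnostic accuracy of serum and culture, culture tests the cells directly. Grow mutant and wild-type precursors on bone slices, both from spleen if bone fills the marrow, and compare pit volume per osteoclast. If mutant osteoclasts dig poorly, choose the osteoclast driver.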